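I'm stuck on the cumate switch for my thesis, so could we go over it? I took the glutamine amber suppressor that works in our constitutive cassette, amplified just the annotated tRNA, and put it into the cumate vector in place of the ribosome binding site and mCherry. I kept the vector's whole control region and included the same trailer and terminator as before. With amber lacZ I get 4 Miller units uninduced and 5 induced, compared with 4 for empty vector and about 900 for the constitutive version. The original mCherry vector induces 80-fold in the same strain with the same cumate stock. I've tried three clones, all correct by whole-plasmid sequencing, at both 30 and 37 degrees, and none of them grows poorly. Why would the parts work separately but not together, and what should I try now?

My best bet is failed 5′ processing. Cumate vectors usually transcribe their operator, leaving a leader that can inactivate a tRNA, and you can't count on RNase P to remove it. Alternatively, the promoter may be too weak, since 80-fold induction says little about absolute output.

1. Keep the operator and insert a self-cleaving hammerhead ribozyme that cuts immediately before the tRNA's first nucleotide. Leave no spacer or scar, and make its 5′ arm complementary to the tRNA's first several bases. Check the predicted fold before ordering, then repeat the lacZ assay.
2. Run a Northern with and without cumate, alongside the constitutive version. Accumulated precursor indicates failed processing, while little signal means weak transcription or rapid decay.
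3. Compare mCherry from both promoters. If cumate output is much lower, increase promoter strength or copy number.

You could also restore the working cassette's leader, or 20 to 30 native upstream bases, directly before the tRNA. That may not rescue processing behind an operator, so test it alongside the hammerhead.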